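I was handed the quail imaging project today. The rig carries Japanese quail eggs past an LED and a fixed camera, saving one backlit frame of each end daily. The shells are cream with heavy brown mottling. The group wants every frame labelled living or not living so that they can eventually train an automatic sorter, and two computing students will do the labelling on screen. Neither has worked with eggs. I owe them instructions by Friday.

My first thought was to ask whether they see veins. But a fixed camera still looks through mottled shell, which can conceal vessels and blood rings. Living embryos would be labelled dead, and the sorter would inherit the mistake.

I need a coarser feature, and the air-cell border provides one because it blurs when dead contents break down. In blunt-end frames, I will have them label a sharp, smooth border alive, a blurred one not alive, and a bad frame unreadable. Absent veins will count for nothing. A uniformly dark, clearly edged shadow at the pointed end can tip doubtful cases toward life. Since infertile eggs also lack a crisp border, I will check earlier frames for a growing shadow.

Support for this is thin and comes from ibis, where it was used alongside other cues. I must therefore learn from our hatched eggs when the border becomes dependable, build age-matched references, and test both students blind on separate eggs of known status. Nothing gets discarded until an experienced candler has looked.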